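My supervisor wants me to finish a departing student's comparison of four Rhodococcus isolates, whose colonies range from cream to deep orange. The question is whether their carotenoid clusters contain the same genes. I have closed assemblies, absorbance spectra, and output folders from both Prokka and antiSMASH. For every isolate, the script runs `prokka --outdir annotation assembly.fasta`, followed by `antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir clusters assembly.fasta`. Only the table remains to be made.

Can I use the antiSMASH results as they are? I would hesitate if they had been built on the Prokka files. Left at its defaults, Prokka sacrifices a coding sequence when it overlaps a predicted RNA, even an implausible tRNA facing the other way, and antiSMASH accepts the shortened gene list. A pale isolate could then appear to lack an enzyme it really encodes.

But the second command reads `assembly.fasta`. antiSMASH called its own genes from unannotated DNA for all four isolates, and Prokka's filter never touched them. I have nothing to rerun.

I will take the proteins from the existing carotenoid regions, line them up by similarity and order, and fill in the table. As with any absence claim, I will run tblastn against the whole genome first, in case the gene is broken or sits elsewhere. The assemblies are closed, so contig breaks will not leave anything undecided. Then I will put the table beside the spectra, remembering that strains with identical gene sets can still differ in expression.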